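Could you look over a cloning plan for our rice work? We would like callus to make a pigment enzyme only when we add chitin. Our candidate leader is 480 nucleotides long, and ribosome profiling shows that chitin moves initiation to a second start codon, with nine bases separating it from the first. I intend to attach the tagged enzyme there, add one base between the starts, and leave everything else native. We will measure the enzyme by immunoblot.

I would redesign the junction first. Your extra base diverts only ribosomes that initiate at the first start. Those that scan past will make enzyme in untreated callus.

Keep all 480 nucleotides, but give the first start a strong plant Kozak context, rich in adenine with a purine at −3. In the same construct, add 15 spacer nucleotides between the starts. Do both, because either alone may leave resting enzyme. A stronger first start need not prevent elicited bypass, and you may not need any native downstream coding sequence.

Your gap becomes 9 + 15 + 1 = 25, which preserves the frameshift. Check for new starts and for stops in the first start's frame ahead of the enzyme.

This approach is supported by only one leader, so test it in rice beside frameshift-only, context-only and spacer-only constructs, with in-frame positive controls. Blot mock and chitin samples, and verify that mRNA stays level. If you have evidence that your leader depends on upstream open reading frames or a downstream hairpin, preserve them, and be aware that the recipe may not transfer.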